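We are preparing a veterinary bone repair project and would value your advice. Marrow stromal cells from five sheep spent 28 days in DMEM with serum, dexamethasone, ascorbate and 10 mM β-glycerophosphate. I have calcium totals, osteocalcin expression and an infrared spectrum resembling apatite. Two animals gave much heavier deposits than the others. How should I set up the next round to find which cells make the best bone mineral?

These deposits form as alkaline phosphatase frees phosphate from your supplement. The resulting dose changes with animal, culture age and feeding, and itself alters osteocalcin expression. Supply phosphate directly instead, starting with 3 mM sodium phosphate at pH 7.4.

Dissolve the layers in acid, run colorimetric calcium and phosphate assays, and divide moles of calcium by moles of phosphate. Values far under 1.63 suggest nonspecific precipitation despite a convincing spectrum. This dose comes from human cells, and labs report mixed outcomes, so test neighboring doses on your sheep cells.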